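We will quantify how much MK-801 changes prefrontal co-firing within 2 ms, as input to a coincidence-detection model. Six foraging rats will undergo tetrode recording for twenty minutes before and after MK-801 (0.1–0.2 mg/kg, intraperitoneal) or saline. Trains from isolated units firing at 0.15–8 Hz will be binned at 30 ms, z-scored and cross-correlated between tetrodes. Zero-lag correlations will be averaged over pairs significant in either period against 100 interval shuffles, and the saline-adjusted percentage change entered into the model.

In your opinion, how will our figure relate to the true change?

It is tempting to treat the saline-adjusted change in zero-lag correlation as the change in coincident firing. However, zero lag here means that two spikes fell in the same 30 ms bin, a window fifteen times wider than the one the model needs.

The figure would transfer only if the drug changed fine synchrony and slower co-firing in the same proportion, and there is no good reason to assume that. Correlation at 30 ms includes shared rate fluctuations from slow rhythms, movement and arousal, all of which MK-801 can alter. Interval shuffling destroys this shared structure too, so the significance test does not isolate precise synchrony. If the drug spread spike pairs from 1 ms apart to 10 ms apart, co-firing within 2 ms would collapse while roughly two thirds of those pairs still shared a bin. Conversely, weaker slow comodulation could lower your figure while leaving precise synchrony intact.

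Return to the spike times and count cross-tetrode coincidences within ±2 ms, comparing them with surrogates jittered over roughly 10–20 ms. Pool across pairs within each rat, because two independent 1 Hz units give only about five such coincidences in twenty minutes.

As planned, your figure measures the change in co-firing over tens of milliseconds and longer. It could differ from the true 2 ms change in both size and sign, and should not go into the model.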